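Skimming, I'd have taken fly larvae expressing an inactive neuronal silencer for normal animals. Yet the inactive protein can itself weaken their attraction to pheromone, possibly through indirect toxicity. Measured against them, the deficit in truly silenced larvae looks too small. It takes larvae expressing neither protein to show the whole loss.

The leukaemia reading goes further. PIR3.5, the "inactive" partner of the kinase inhibitor IPA-3, kills more cells than the inhibitor in certain lines, for unknown reasons. Calling that death background exaggerates the background. In both cases, losing one activity has left a control free to do other harm.

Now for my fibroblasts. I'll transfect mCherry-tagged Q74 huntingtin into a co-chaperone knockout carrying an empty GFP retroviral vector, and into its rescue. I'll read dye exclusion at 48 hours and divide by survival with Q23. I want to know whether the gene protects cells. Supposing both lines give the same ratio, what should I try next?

My reference is also a disarmed version of the treatment, and any damage it shares will cancel. Q23 corresponds to the inactive silencer, and like PIR3.5 it may hurt just one line. Cells with poor protein quality control can die from non-expanded huntingtin, so my knockout's ratio would be flattered and I'd discard a real rescue. Switching to the tag isn't automatically safe, since knockouts carrying a GFP vector can become sensitive even to that.

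So next I'll plate reagent without DNA, tag, Q23 and Q74 for each line, including untransduced knockout. I'll inspect the raw reagent-only viabilities, then divide every construct by its own line's value. Unless a control stays near one in all lines, I'll keep that denominator and plot the controls beside Q74.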